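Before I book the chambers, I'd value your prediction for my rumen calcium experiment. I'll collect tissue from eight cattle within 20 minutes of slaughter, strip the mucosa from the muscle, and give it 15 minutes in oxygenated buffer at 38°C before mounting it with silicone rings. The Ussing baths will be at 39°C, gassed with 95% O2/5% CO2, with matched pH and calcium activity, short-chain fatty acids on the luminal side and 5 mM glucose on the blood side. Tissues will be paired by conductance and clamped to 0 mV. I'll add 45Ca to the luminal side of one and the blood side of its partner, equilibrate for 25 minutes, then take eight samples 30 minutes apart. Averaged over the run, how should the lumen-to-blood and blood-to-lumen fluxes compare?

With calcium activity and pH matched and the voltage clamped to zero, there is no transepithelial gradient to drive calcium, so passive movement should be equal in both directions. Any consistent difference will reflect active transport. Cattle rumen absorbs calcium actively, and luminal short-chain fatty acids stimulate that uptake.

Could the tissue deteriorate enough over four hours or so to erase the difference? It would have to lose its energy supply or become so leaky that passive flux swamped transport. But rumen epithelium is a tough, stratified tissue that normally works for hours in chambers. You are collecting it promptly, stripping it to improve oxygen access, feeding it and protecting its edges with silicone. Modest drift would affect both partners, and you will see it in the conductance readings, so I don't expect it to change the result.

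Go ahead and book. The lumen-to-blood flux should clearly exceed the blood-to-lumen flux, giving net active calcium absorption over the run.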